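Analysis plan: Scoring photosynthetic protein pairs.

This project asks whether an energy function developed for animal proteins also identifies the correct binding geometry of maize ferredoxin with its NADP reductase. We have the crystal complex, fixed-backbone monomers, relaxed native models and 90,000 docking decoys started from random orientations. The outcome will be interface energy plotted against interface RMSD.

Competitors will be generated by low-resolution replica exchange before refinement, because random starts can miss deeper false funnels and make faulty scoring look sound. Splitting or polishing the existing decoys cannot exclude those basins.

Four independent simulations will each use three temperatures, spanning mostly bound to mostly unbound. Excluding the hottest level and interchain scores above +10, we will refine every saved pose exactly as we refine the native.

A provisional pass requires repeated rebinding, agreement between simulations and a clearly lowest native basin. Any clearly deeper rival means failure. Other outcomes are inconclusive.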